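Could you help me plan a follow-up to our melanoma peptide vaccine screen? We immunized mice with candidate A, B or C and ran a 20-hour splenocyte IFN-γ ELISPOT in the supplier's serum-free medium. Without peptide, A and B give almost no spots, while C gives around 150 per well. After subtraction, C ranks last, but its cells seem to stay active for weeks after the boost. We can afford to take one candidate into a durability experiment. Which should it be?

A no-peptide spot forms whenever a cell secretes IFN-γ, whether it was stimulated in the mouse or by something in the well. Serum-free media can contain proteins, and C may have primed cells that react to an ingredient. Clean A and B wells cannot exclude that. C's apparent persistence could be false, and its rank could be too low if subtraction removed cells responding to both medium and peptide. Settle this before choosing.

1. Thaw cells from all three groups and divide each mouse's sample between the supplier's medium and base RPMI. Repeating the original medium controls for freezing.
2. Supplement the RPMI only with 2 mM glutamine, 0.1 mM nonessential amino acids, and standard pyruvate and penicillin-streptomycin.
3. In both media, culture 400,000 cells per well for 20 hours with no peptide, irrelevant peptide or matching peptide at 20 µg/mL.

If C's background returns only in the supplier's medium and recall survives in RPMI, rank all candidates by matching-peptide minus no-peptide spots in RPMI. If recall disappears too, check viability and a positive control. Background in both media makes persistence worth investigating. This artifact has little documentation, so let the rerun guide you.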